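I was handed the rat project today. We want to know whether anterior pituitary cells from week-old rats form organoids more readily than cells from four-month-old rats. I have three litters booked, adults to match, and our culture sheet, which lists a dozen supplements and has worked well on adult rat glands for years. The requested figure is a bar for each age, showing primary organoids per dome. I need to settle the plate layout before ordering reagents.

That sheet was tuned on adults, which worries me. In mice, rich adult medium suppresses neonatal outgrowth enough to hide a many-fold advantage, perhaps because young cells make some factors themselves. Two equal bars could just reflect my medium.

So I'll split every preparation between our complete recipe and the same base containing only RSPO1, EGF, SB202190 and cholera toxin at our usual doses. I need three independent preparations per age, 10,000 cells per dome, and one feeding and counting schedule before passage.

I'll compare ages within each medium and test the age-by-medium interaction, accounting for shared preparations. If pup yield rises and adult yield holds, reduced medium gives my main comparison. An adult drop would inflate the ratio. I'll also divide organoids by cells seeded times the starting SOX2-positive fraction, and confirm that organoids are SOX2-positive and hormone-negative.

The recipe rests on limited mouse evidence. If it fails in rats, I'll omit each supplement in turn, watch for gains too, keep those whose removal lowers yield, and test that combination at both ages.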